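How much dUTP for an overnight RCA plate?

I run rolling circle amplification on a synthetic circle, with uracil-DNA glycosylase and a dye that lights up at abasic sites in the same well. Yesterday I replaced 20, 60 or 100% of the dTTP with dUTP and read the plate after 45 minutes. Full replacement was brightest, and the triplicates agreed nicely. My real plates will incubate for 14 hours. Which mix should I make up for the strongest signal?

Picking 100% from that plate would probably give you the fastest starter and a dimmer well in the morning. High dUTP fractions lead for roughly 100 minutes, but fractions below about 2% end up brighter. Crowded dyes may quench each other and destabilize the duplex they shine best in, although that explanation is unproven. Agreement among triplicates at 45 minutes says nothing about a later crossing.

Plan on about 1%, and confirm it with one overnight plate:

1. Make dUTP 0, 0.5, 1, 2, 10 and 100% of a constant dUTP plus dTTP total. With a 1 mM total, 1% means 10 µM dUTP and 990 µM dTTP.
2. Record fluorescence for all 14 hours, watching for low fractions that keep rising while high ones flatten.
3. Subtract the dUTP-free well and rank the mixes at hour 14.
4. If 0.5% wins, go lower. Then replicate the winner and its neighbors.

These figures rest on narrow evidence, so let your own curves settle the optimum and how much it gains you.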